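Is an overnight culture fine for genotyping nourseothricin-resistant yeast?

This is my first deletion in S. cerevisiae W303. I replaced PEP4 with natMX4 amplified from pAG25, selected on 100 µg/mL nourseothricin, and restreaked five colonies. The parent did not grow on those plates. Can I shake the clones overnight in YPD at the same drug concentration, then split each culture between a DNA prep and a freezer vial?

Yes, go ahead. Selective broth is a problem when S. cerevisiae still carries a SAT1-flipper with FLP under the Candida albicans MAL2 promoter. Those strains grow badly in it and should be expanded on YPD agar with 10 or 75 µg/mL nourseothricin. You used natMX4, a stable marker with neither that promoter nor a recombinase, so the concern does not apply. Grow 5 mL at 30 °C with your usual 100 µg/mL, freeze a portion in 15% glycerol, and use the remainder to confirm both junctions by PCR.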